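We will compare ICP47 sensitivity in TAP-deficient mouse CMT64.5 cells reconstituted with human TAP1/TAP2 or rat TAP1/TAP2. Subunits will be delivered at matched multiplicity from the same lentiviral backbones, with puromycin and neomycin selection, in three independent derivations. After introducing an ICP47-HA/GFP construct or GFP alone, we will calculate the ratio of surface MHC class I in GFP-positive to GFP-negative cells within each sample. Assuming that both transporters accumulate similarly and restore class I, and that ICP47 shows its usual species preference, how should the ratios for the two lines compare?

ICP47 competes with peptide for the cytosolic binding site of TAP, and binds human TAP far more tightly than rodent TAP. With the cells' own transporter deficient, the introduced one should determine how strongly peptide supply, and hence surface class I, responds. Dividing by the GFP-negative cells in each sample largely removes differences in baseline restoration and staining between the lines.

One concern is that a surplus of rat TAP could outnumber ICP47 and mimic resistance. Matched multiplicity alone would not guarantee equal protein, but you are assuming similar accumulation. To leave class I untouched in one line while it falls sharply in the other would probably take a severalfold excess of transporter. Small residual differences are unlikely to rival an affinity gap that is roughly a hundredfold for mouse versus human TAP, with rat expected to behave much like mouse.

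The opposite concern is that very abundant ICP47 could partly inhibit even rat TAP. This might lower the ratio somewhat in the brightest GFP cells, but erasing the contrast would require near saturation of a weakly binding transporter throughout the population. That is unlikely, and comparable GFP gates will keep the doses similar.

I expect the human TAP line to give a ratio well below one, and the rat TAP line a ratio near one or only modestly reduced. GFP alone should give about one in both. The depth of the human drop will depend on ICP47 expression and the time allowed for existing surface class I to turn over, but the human ratio should be clearly lower, reflecting the species preference of ICP47.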